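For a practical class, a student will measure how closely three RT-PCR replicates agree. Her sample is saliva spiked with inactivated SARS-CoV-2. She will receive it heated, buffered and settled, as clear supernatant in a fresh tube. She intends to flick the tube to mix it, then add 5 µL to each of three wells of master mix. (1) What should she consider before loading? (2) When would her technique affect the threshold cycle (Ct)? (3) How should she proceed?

(1) Establish whether the tube still holds saliva sediment. Hers does not, because the supernatant has been moved to a fresh tube and the sediment stayed in the old one. Flicking cannot bring it back.

(2) Her technique would matter in the original tube. When heated, buffered saliva spiked with inactivated SARS-CoV-2 is mixed just before transfer, Ct rises and some positive samples read negative, probably because inhibitory particles enter the reaction. Someone working from that tube should let it rest for at least five minutes and take only the upper liquid. The effect differs between labs, so they should also run mixed and settled portions of the same spiked salivas side by side. Settling prevents only some misses, and even a clear sample can read falsely negative.

(3) She can follow her plan, since the separation has already been done for her and mixing supernatant is fine. She should flick the tube, load the three wells, and report the mean and spread of their Ct values.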